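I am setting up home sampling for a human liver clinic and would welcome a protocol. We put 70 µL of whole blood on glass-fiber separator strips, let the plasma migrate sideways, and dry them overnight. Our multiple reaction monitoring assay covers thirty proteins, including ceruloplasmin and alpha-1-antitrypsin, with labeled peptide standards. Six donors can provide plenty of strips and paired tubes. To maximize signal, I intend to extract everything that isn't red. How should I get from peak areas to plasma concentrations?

Change the cut before anything else. The band immediately ahead of the red cells can deliver close to twice as much protein per area as the rest. Including it could lift your estimate by around a fifth compared with leaving it out. It affects proteins generally, so a hemolysis check will not warn you.

Start by profiling your strips. Take three each from two or more donors, slice them into consecutive 5 mm lengths from the red boundary, and compare signal per area with no total-protein correction. Look for a steep drop followed by a shallow decline.

Unless that profile points elsewhere, make your routine cuts at 5 and 20 mm, both inside the plasma zone, and extract the entire middle piece. Keep the placement fixed and avoid punches, because yield slips by roughly a quarter even there. You are unlikely to lose any target by discarding the first band.

Get amounts from your labeled standards, and divide by plasma volume, calculated as piece area times a calibration factor. One design holds around 7.8 µL/cm², but derive the factor for your window from the paired tubes.

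Then graph, for every strip, how far each protein lies from its replicate mean in percent. If they move in step, use:

normalized response = response × (mean total protein across strips / total protein on this strip).

Expect modest adjustments that noticeably tighten replicates. Report raw results alongside them, since liver patients can truly differ in total protein and normalizing across patients would hide that.

Accept targets only with coefficients of variation below 20%, and review their individual strip-to-tube ratios across your donors. Excellent panel-wide correlation can coexist with twofold errors. Hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2 often come out high, and hydrophilic or nucleic-acid-binding proteins may come out low.

The window has only narrow support from healthy donors, and it does not guarantee accuracy. Profile again for unusual hematocrits, short plasma runs, or any change of membrane or loading volume.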